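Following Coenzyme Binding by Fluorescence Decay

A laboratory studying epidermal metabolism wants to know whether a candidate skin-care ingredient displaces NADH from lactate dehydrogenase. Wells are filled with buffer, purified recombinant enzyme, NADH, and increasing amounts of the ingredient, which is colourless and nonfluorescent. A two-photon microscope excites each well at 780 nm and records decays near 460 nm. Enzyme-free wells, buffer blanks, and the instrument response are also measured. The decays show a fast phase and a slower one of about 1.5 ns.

The meaning of a slow component depends on what the sample contains. In keratinocytes or intact epidermis, a 1.5 ns component excited at 780 nm would be ambiguous, because keratin has about that lifetime and emits in the NADH band. Such samples call for shorter excitation and keratin controls. Here the only protein is a purified enzyme, and the conventional assignment applies to the data as collected.

The analysis begins with the blanks, which establish the background to include in each fit. The enzyme-free wells then give the lifetime of unbound NADH, normally around 0.4 ns.

Each enzyme-containing well is next fitted to

I(t) = a₁exp(−t/τ₁) + a₂exp(−t/τ₂),

with the model convolved with the measured instrument response. The first term represents free coenzyme, and the second represents coenzyme held by the enzyme. The residuals should scatter evenly around zero. Where one amplitude is small, fixing τ₁ at its enzyme-free value helps to steady the fit.

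Two summaries follow from the fitted values. The ratio a₁/a₂ estimates free relative to bound NADH, and the amplitude-weighted lifetime, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), provides a stable overall measure of binding. Amplitudes are used because a longer-lived molecule emits more photons, so shares of total intensity would exaggerate the bound population.

Finally, both summaries are plotted against ingredient concentration, with uncertainty estimated from independently prepared wells. Displacement appears as a rising a₁/a₂ and a falling τm, while the two component lifetimes stay roughly constant. A marked change in τ₂ instead suggests that the surroundings of the bound coenzyme have changed. If the curves are flat, the assay gives no evidence of displacement over the concentrations tested.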